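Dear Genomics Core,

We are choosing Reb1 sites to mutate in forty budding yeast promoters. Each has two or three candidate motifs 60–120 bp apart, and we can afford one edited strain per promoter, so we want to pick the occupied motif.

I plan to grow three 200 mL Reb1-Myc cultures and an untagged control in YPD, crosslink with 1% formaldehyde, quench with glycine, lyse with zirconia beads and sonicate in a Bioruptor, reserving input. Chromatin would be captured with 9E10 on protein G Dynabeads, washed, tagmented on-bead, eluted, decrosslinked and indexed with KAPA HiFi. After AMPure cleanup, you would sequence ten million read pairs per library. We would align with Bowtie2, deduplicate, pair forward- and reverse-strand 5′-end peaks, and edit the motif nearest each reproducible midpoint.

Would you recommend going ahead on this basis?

Your decision depends on distinguishing motifs only 60 bp apart, so I am asking what physically sets the read ends. Pairing forward and reverse 5′ peaks gives very precise positions when an exonuclease has digested DNA up to the crosslinked protein. Your protocol has no such step. Its ends mark Tn5 insertions in sonicated fragments that are typically a few hundred bases long, and one captured fragment will often carry all the candidate motifs.

Could the midpoint still be good enough? For a strong, isolated site it often would be, because the ends fall on either side of the protein. However, Tn5 has sequence preferences and favours exposed DNA, and Reb1 usually sits in a nucleosome-depleted region. Flanking nucleosomes and neighbouring proteins could pull the midpoint towards the centre of that gap, and a shift of just over 30 bp could select the wrong motif. Two occupied motifs could also merge into one peak, perhaps over an empty motif between them.

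Your controls would not reveal this reliably. All three cultures would share the same positional bias, the untagged strain tests nonspecific capture, and input does not reproduce insertion into bead-bound Reb1 complexes. You could therefore get excellent enrichment and reproducibility, yet edit the wrong site and conclude that Reb1 does not matter at that promoter.

I am less concerned about the rest. Ten million pairs is ample for a 12 Mb genome, although extra depth cannot remove bias. Myc capture with 9E10 on protein G is reasonable, and the untagged control should flag sticky, highly transcribed regions.

I would make one change before proceeding: replace tagmentation with a ChIP-exo or ChIP-nexus library preparation, including on-bead lambda exonuclease digestion. Your peak pairing would then measure boundaries near the bound protein and should resolve each motif separately, including shared occupancy. I am confident that the present method would identify bound promoters, and fairly confident that it risks misassigning some motifs.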